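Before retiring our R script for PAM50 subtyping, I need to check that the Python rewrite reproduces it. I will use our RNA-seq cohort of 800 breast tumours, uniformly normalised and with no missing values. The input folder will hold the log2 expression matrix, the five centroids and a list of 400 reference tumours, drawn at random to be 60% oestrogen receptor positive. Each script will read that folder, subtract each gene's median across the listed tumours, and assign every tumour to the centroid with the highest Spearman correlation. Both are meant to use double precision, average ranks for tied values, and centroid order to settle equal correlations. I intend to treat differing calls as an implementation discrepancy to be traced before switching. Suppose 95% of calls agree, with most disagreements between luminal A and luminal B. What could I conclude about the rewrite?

Five percent of 800 is forty tumours, and I need something capable of moving that many. Luminal A and luminal B lie along a continuum of proliferation, so many tumours sit near their boundary. That makes their calls sensitive to small changes, but even a borderline tumour gets the same answer twice from the same calculation.

Does anything legitimately differ between the runs? Drawing a new reference set would shift the gene medians and could easily flip luminal calls. However, my random draw happens once, before either script starts, and both read the same 400 names. They also share the matrix and centroids, with no missing values to handle differently. Sampling and normalisation therefore contribute no disagreement.

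That leaves arithmetic. Double precision introduces errors around the sixteenth significant digit, whereas Spearman correlations over fifty untied genes move in steps of about 0.0001. Rounding could matter only where two centred values, or the two best correlations, are tied or almost exactly so. The tie rules are meant to match, and although a last-digit difference might break an occasional tie, it is a very poor explanation for forty changed calls.

A small departure from the specification would explain them readily. If one script took medians over all 800 tumours, or selected the wrong reference columns, gene ranks would shift modestly. Clear basal-like tumours would keep their labels while close luminal calls crossed over. Almost any mild error would give that pattern, so its biological plausibility offers no reassurance and says little about which step is responsible.

I could conclude, with high confidence, that the rewrite does not reproduce the R script. I could not yet say which is wrong, since the old script may be the one departing from my description. I would keep to my plan and hold off switching, comparing the medians, centred values, ranks and five correlations for a few discordant tumours until I found the first step at which the scripts part.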